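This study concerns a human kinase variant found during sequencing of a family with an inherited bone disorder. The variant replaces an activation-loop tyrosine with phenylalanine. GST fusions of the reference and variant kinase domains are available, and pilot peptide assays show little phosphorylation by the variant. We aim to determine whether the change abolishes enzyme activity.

The primary analysis will test whether the deficit persists across constructs. Conservative variants can be nearly silent with GST yet active with MBP, while the reference enzyme functions with both. Replicating the pilot would therefore leave the question open.

Reference, variant and catalytically dead proteins will be produced concurrently with each tag, in independent batches. An aliquot of each will have its tag cleaved and removed, recognizing that misfolding may outlast cleavage. Peptide phosphorylation and autophosphorylation will be measured under linear conditions with equimolar enzyme.

The endpoint for each format is (variant rate − dead rate) / (reference rate − dead rate). We will assign loss of activity in vitro only when all formats approach zero. Differences exceeding batch variation will be classified as construct-dependent and will prompt measurements of stability, aggregation and loop phosphorylation. Evidence on such discrepancies is sparse, so neither tag will be treated as authoritative.

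Biological function will be assessed separately in null cells, comparing native-promoter variant and reference constructs at similar protein levels.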